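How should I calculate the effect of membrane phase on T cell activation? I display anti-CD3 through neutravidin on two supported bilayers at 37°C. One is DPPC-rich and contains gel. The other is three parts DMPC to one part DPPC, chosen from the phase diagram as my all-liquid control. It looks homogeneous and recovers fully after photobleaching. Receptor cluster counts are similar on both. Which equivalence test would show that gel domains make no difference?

The usual approach is to label the groups from the diagram and compare them, but both of yours might contain gel. Attaching neutravidin appears able to induce nanoscale domains a few degrees above where bare lipids finish melting. Such a membrane still looks homogeneous, and its connected fluid permits full recovery.

Validate the control before doing statistics. Most importantly, examine it by atomic force microscopy at 37°C, over about 3 µm, both before and an hour after adding your working amount of neutravidin.

Then prepare pure DMPC with the same support, anchor content and protein coverage. Give both surfaces a quick, uniform circular bleach and compare D = 0.224 × radius²/half-time. Even a modest, repeatable deficit in your control suggests obstacles.

Support for this effect is narrow, so verify that any patches are absent on coated DMPC and reversibly removed by heat. If they are, repeat the cell experiment with a composition whose diffusion sits securely on the fluid plateau. Only with a validated control can two one-sided tests, using a preset margin, address your question.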